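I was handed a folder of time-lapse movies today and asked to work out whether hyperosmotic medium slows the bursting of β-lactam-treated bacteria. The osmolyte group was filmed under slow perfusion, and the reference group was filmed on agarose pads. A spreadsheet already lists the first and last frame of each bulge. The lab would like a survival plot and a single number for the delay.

My two groups differ in flow as well as medium. I would have guessed that flow hastens bursting, but rupture depends on growth, and a bulge pulled off its cell stops growing. It could sit there looking protected.

So I need to request a run without osmolyte, matching the device, rate, drug and medium switch. My number has to come from that comparison.

The spreadsheet also needs redoing, since a last frame could mean rupture or washing away. I'll confirm that frames are no more than two seconds apart, time from a radius of 0.2 μm, and censor bulges that exit or survive the movie. Gaps or independent motion will count as detachment, a competing outcome. I can't just delete those cases, because longer-lived bulges get more chances to detach. I'll show detached fractions and lifetimes both ways, with bootstrap intervals.

I don't know how much detachment explains, and the evidence is slim. I'll look for radius plateaus after separation. If attached control bulges still outlast those on pads, I'll examine other platform differences and ask for a run with the pump off.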